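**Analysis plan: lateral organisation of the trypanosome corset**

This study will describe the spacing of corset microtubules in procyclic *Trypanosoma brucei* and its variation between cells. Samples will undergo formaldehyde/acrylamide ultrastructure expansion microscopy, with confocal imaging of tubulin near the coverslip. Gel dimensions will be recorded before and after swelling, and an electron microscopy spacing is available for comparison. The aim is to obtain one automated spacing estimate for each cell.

**Search range.** The range will be derived from the images. Corset spacing in this preparation is roughly 25% greater than the electron microscopy value multiplied by the gel factor, despite cell length and axoneme diameter following the gel. A narrow range built on that product can miss the true period.

**Acquisition.** Stacks will initially use 50–100 nm pixels and 100 nm z-steps. About ten patches parallel to the image plane will be average-projected.

**Period estimation.** Each patch will be Fourier-transformed and its spectrum inspected in full. The strongest band of periodic signal will be selected, with spacing calculated as the reciprocal of spatial frequency. The band and its complement will be inverse-transformed separately. The peak will be accepted when the band reproduces most of the microtubule pattern and the complement does not.

**Batch analysis and reporting.** The automated window will surround the accepted band and be applied to all cells. Because native distances require an independent corset reference, each cell's spacing will be tabulated in expanded nanometres together with its gel's expansion factor.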